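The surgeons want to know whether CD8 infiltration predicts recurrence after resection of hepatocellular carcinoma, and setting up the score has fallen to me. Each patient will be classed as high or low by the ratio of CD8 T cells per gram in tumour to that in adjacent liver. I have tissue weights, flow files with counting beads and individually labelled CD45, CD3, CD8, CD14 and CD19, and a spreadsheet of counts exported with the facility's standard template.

Before modelling recurrence, I need to see whether that template removes CD14-positive events upstream of CD3. Some liver CD8 T cells wear CD14, probably borrowed from myeloid cells, and they tend to be potent cytokine producers. Their share can be several times greater in tumour, so I cannot count on the loss cancelling in a ratio.

If the CD14-positive fractions are t in tumour and a in adjacent liver, exclusion multiplies the true ratio by (1 − t)/(1 − a). That factor varies by patient and could move people from high to low.

Fortunately, CD14 was recorded separately. I will regate on lymphocyte scatter, strict singlets and live CD45-positive, CD19-negative, CD3-positive, CD8-positive events, then read off t and a, using a CD14 staining control if one was saved. Oversized events with unusual CD45 staining would make me suspect doublets. The score will use total CD8 counts per gram.

The subset's abundance is inconsistent across labs, and ours may be low. I will check by tabulating both fractions and seeing who changes class, before opening the outcomes.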